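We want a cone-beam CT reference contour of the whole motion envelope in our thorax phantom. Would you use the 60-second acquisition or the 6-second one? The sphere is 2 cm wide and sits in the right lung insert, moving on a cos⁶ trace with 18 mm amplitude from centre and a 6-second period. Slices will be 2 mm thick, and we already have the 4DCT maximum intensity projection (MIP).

Both scans span a breath, but covering a whole cycle doesn't mean recording every part of it well. When a reconstruction draws on views taken one after another, a position occupied only in passing appears from too few directions to form a solid outline.

Your sphere spends much of its time near exhale. The fast scan will show it convincingly there and reduce the rest of the path to streaks, so your reference would omit most of the envelope.

The shortfall doesn't build gradually. This target matches the MIP through 10 mm amplitude, yet from 15 mm it yields only about 1.2 times its static 4.2 cc, which is 40% of the MIP or less. You would get roughly 5 cc from a swept volume of 15.5 cc.

Use the 60-second acquisition. Threshold at −600 HU, clean up artifacts in a fixed lung window, and register on the phantom body. At your amplitude, the volume should agree with the MIP within about 1 cc.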